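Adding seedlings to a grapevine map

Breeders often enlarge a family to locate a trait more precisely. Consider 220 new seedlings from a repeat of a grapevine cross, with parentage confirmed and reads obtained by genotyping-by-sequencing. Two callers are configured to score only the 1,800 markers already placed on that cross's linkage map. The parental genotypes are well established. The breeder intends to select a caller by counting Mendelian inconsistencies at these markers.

A hasty ranking at one common genotype quality cutoff could reward a program merely for discarding more calls, because quality scales differ. With that allowed for, the breeder's comparison is appropriate.

Checking only segregating markers becomes misleading when the software is also searching for new SNPs. Excess heterozygous calls then create false variants at monomorphic positions, outside the set being checked, and the whole output must be classified by heterozygosity and allele frequency. In this case, every scored position has already been mapped in the same cross. There are no monomorphic positions in the output to examine.

Proceed by listing the offspring genotypes that the parents allow at each marker. For each caller, divide the disallowed calls by the total calls, and repeat over several quality cutoffs. Prefer the program with the lower rate at a matched number of retained genotypes. Finally, inspect the enlarged map for apparent double crossovers around single markers, since a wrong call can still be one that inheritance permits.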